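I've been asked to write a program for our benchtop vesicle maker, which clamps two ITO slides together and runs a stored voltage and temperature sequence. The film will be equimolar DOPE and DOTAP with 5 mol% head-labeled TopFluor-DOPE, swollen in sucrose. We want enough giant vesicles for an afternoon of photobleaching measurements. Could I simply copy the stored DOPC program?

I can't copy it, because automation doesn't change how this film behaves. Uncooled, it yields no usable giant vesicles, even on plasma-cleaned slides under a stronger, faster field. Cooling is what gets them to form. I'll program 3 ± 1 °C for a three-hour swell, with amplitude and frequency above the DOPC values. If the stage can't hold that temperature, I'll clamp the chamber to a chilled block. Bleaching can follow at room temperature. Should the harvest be thin, I'll keep the cold setting and increase the amplitude on each subsequent run.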